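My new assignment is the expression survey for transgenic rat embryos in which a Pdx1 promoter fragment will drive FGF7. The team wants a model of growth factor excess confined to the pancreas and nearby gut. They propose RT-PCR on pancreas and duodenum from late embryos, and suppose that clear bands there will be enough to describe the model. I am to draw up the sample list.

An expression map is built from whichever organs someone chose to dissect, so two positive tissues cannot show confinement. In founder mouse embryos, the 4.5 kb Pdx1 promoter driving FGF10 also acts in lung, malforming it in about half, sometimes in one lobe only. My species and cargo differ, which makes that a reason to check our rats.

To choose tissues, I will first try listing developmentally related organs that respond to FGF7, lung included, and staining their early buds for endogenous PDX1. Responsive organs stay on my list even without staining, because that screen would miss a leaky fragment.

Next I need several founders at both an early and a late stage before birth. Every lung lobe, and each subdivision of the other organs, gets its own transgene-specific RT-PCR alongside nontransgenic littermate and no-RT controls.

I will count any positive organ as exposed and locate the signal by in situ hybridization. Blanks at both stages will mean no detectable local production, though secreted FGF7 could still arrive from elsewhere.

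I am adding all the lung lobes and an early collection before we call this model confined.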